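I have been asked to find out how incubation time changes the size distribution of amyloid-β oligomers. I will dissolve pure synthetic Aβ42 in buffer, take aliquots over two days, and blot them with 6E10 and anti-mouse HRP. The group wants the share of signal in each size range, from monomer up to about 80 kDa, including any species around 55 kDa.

That size makes me pause, because I would exclude it from Aβ totals in brain lysate from mice expressing human tau. PS19 hippocampus gives a 55 kDa band on 6E10 blots without any human APP. It is probably tau bound by 6E10, although mouse IgG detected by the secondary has not been excluded.

My tubes, however, will hold only synthetic peptide and buffer. There is no tau for the primary to bind and no mouse IgG in the sample for the secondary to find. Neither explanation can apply, and a tau-only lane would tell me nothing useful.

I will load equal amounts of peptide from each time point, with freshly dissolved peptide and a buffer blank alongside. I will choose an unsaturated exposure, subtract local background, and divide the signal in each size range by the lane total. As usual, I will describe these as the species seen under my gel conditions, since SDS can alter assemblies. Any band near 55 kDa gets counted as Aβ along with the rest.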